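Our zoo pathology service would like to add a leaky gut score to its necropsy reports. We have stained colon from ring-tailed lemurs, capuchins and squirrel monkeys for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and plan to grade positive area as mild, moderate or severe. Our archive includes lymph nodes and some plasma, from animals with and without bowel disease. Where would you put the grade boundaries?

I would set them separately for each species, because a shared scale can label normal tissue as diseased. Healthy African green monkeys, for example, exceed healthy rhesus on both stains and match some rhesus with chronic SIV. Nevertheless, their epithelium is sound and their peripheral nodes contain almost no LPS. Local signal depends on retention and resident cells as well as leakage. Whether your species behave similarly is something you will have to check.

Start with animals free of bowel disease, choosing promptly fixed tissue. Average the percentage of positive area across 9–12 fields at 200× per animal to build each reference range. Next, use claudin-3 to measure the percentage of damaged epithelial length along three or four stitched stretches at 100×. Stain colon and a distant node for both LPS-core and E. coli, and add plasma markers where the assays are validated for that species.

Reserve a diagnosis of leakage for animals above their species' range that also have epithelial breaks and microbial products outside the gut.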